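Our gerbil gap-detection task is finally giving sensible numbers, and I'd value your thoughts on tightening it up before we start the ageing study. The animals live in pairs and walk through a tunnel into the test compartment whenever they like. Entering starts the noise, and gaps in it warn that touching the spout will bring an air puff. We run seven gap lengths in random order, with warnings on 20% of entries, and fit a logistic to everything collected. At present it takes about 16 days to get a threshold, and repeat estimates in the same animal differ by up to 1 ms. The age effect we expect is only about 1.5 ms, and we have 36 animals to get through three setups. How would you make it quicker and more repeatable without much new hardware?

The biggest gain should come from concentrating warnings near each animal's threshold, since several of your seven gaps probably tell you very little. I would make these changes, in order:

1. Refit your existing data in successive three-day blocks. If thresholds fall early on, fitting everything mixes learning with sensitivity. Train on a 50 ms gap until d′ exceeds 2 on two days, then shorten it and start measuring once performance levels off.

2. Plot safe-visit durations with and without spout contact. Brief entries with no attempt to drink get scored as avoidance, which flattens the curve and may add scatter. If your gerbils show a distinct peak of these, choose one cutoff covering it, exclude all shorter visits regardless of stimulus or response, and see whether repeat estimates agree better. Report thresholds both ways, since some quick exits are real avoidance.

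3. Choose gaps adaptively for each animal, using a Bayesian method such as QUEST+. Keep about a quarter of warnings easy to maintain avoidance and estimate lapses. If the software can't do that, use three gaps around threshold plus one easy one, updated daily.

4. Start the noise on entry, but present gaps and score trials only after the animal has settled near the spout for about a second, using one extra beam if necessary. This removes casual visits without needing the cutoff and standardises head position. Reject trials with both partners inside.

5. Fit against log gap length, with the floor set by avoidance on safe trials and a small lapse rate. A logistic forced from zero to one turns changes in motivation into threshold shifts.

6. Try warnings on 30% of entries, which gives half as many again per day. Go back if visits or safe drinking decline.

7. Stop on precision, for example a standard error of 0.3 ms with agreement between the two halves of the run. Budget roughly 150 to 250 warnings initially.

Pilot this twice on four animals. Eighteen pairs through three setups means six rounds, so cutting 16 days to ten would save five weeks. Don't chase perfect repeatability: differences of up to 1 ms suggest a measurement SD around 0.4 ms, already adequate for a 1.5 ms group effect.

Balance ages across setups and rounds, and keep the noise at least 30 dB above each animal's hearing threshold, because reduced audibility alone lengthens gap thresholds in old animals.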